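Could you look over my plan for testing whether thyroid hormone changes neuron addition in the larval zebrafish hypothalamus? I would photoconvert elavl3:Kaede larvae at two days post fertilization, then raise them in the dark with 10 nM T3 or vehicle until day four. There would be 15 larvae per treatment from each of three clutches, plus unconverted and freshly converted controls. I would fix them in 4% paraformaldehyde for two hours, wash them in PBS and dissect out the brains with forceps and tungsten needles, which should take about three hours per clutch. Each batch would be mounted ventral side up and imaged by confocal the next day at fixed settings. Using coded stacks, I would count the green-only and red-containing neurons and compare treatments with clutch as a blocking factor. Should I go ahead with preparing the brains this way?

Your readout depends on neurons that appear after day two staying free of red Kaede until you image them. Raising the larvae in the dark protects that, but then the brains spend up to three hours at a dissecting microscope. White lamps can emit enough violet light to convert Kaede gradually, and you should not assume that fixation prevents it, because the reaction happens within the protein itself.

A brief exposure might be harmless, but conversion is irreversible and accumulates. Further light does little to the classification of old neurons, which already contain red. A new neuron, though, needs only enough red to cross your threshold before it is counted as old. So taking longer to get a beautiful dissection could make the count worse, especially in the exposed ventral tissue you care about. If T3 changes pigmentation or makes the heads harder to dissect, the exposure could also differ by treatment. Coding the stacks and blocking by clutch would not correct that, and your unconverted controls could reveal the damage but not undo it.

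I am less worried about the other steps. Two hours in paraformaldehyde should fix tissue this small while preserving useful fluorescence, and longer would mainly risk dimming it and raising background. Imaging the next day should be fine with cold, dark storage. Old neurons will keep making green Kaede, but you have allowed for that by counting anything containing red as old, and the red protein should persist over two days. Your freshly converted controls will show whether the initial conversion reached the hypothalamus.

I cannot say how much conversion your particular lamp would cause, but the risk is credible and very cheap to remove. Go ahead with the dissections, but do them and the mounting under red or amber light that excludes wavelengths below about 500 nm, keeping waiting samples covered. Leave your unconverted controls on the stage for as long as the slowest experimental brains, so that their red channel tells you whether the protection worked.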